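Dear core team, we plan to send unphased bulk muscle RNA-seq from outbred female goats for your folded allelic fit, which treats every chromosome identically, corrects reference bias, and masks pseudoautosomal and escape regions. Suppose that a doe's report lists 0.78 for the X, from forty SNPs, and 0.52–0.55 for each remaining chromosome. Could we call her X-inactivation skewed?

Dear colleague, you would be reading a cell property from a bulk signal, and such signals can rise for incidental reasons. A supposed stress dye, for example, gives more total fluorescence in tumour spheroids that simply contain more living tissue. The equivalent here is a sample imbalanced throughout its genome, whose X looks skewed regardless of inactivation.

That would require raised autosomes too, and we reject samples when either of the two nearest the X in size reaches 0.60. Your supposed report already puts both at 0.55 or less. So yes, report that roughly 78% of her sampled cells share an active X, of unknown parental origin.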